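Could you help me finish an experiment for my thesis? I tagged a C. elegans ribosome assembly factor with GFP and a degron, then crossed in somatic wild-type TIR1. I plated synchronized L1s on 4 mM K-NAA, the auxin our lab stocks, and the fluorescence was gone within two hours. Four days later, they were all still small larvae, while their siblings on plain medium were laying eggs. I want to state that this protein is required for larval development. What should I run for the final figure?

You can finish this on K-NAA. The choice of auxin becomes a concern when worms develop normally or show only a weak defect, because a target can give no arrest on K-NAA and substantial arrest on IAA, even with GFP lost on both. Such results need testing on each auxin separately at 4 mM. Your larvae have already stopped developing, so there is no negative to question. Even normal growth on IAA would not cancel a reproducible, properly controlled arrest.

1. Pour 4 mM K-NAA plates and plain plates from the same batch of medium. K-NAA dissolves in water, so you need no ethanol control.
2. Synchronize the tagged strain and its TIR1-only parent, and put at least 100 L1s of each on both kinds of plate. The parent is the most important addition, since it shows whether the treatment harms worms that lack the tagged protein.
3. Image several tissues in treated and untreated tagged animals after at least two hours, using identical settings, to document depletion.
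4. Record developmental stages daily through day four, which separates arrest from slow growth. Inspect the gonads of any animals that become adults.
5. For each condition, divide the number arrested by the number scored and multiply by 100. Report that percentage along with the stage of arrest.
6. Repeat with fresh plates and independently synchronized worms.

If the arrest recurs, the untreated tagged strain is healthy, and the parent develops normally on both media, you can state that the protein is required for larval development. Put the auxin, dose and starting stage in the legend, since the stage at which growth stops describes those particular conditions.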